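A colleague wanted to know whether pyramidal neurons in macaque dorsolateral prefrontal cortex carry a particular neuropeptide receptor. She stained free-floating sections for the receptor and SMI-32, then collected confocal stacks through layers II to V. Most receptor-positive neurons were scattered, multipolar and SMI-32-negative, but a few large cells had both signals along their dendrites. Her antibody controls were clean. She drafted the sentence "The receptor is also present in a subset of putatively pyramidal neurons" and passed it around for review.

The sentence should wait, even with "putatively" in it. SMI-32 recognizes nonphosphorylated neurofilament H, which occurs in many pyramidal cells and also in some large multipolar neurons that are probably interneurons. If her receptor is confined to interneurons, those uncommon cells could supply all the overlap. Size adds little, because SMI-32 staining increases with it, and her controls cannot help, because the labeling is real.

She should first survey the whole receptor-positive population. It is mostly multipolar, so if obvious pyramidal neurons are negative, she should suspect that the large cells are interneurons too.

The next two checks matter most. She should follow each double-labeled dendrite through the stack to its cell body, requiring a pyramidal soma and a dominant apical dendrite aimed at the pia. Several comparable radiating dendrites make a cell multipolar, and isolated processes stay unclassified. She should then stain sections from the same area for the receptor and an independent principal-cell marker, such as neurogranin or CaMKIIα. True pyramidal expression should appear again.

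The receptor antibody and protocol should stay the same. If host species forces a change, she must confirm that the large cells are still visible, since weaker staining can hide overlap. Finally, she should stain for GAD67 and a subtype marker such as parvalbumin, ideally alongside SMI-32. A GAD67-negative soma settles nothing, because some interneurons have no detectable signal there.

For now, she can write "large SMI-32-positive neurons of undetermined type." That becomes "pyramidal" if shape and the independent marker both support it, "multipolar neurons, probably interneurons" if both oppose it, and "unresolved" if they conflict. "GABAergic" requires direct labeling.

The evidence for these multipolar cells is limited and qualitative, and they have not been shown directly to be GABAergic. Her receptor may yet prove to be in pyramidal neurons.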